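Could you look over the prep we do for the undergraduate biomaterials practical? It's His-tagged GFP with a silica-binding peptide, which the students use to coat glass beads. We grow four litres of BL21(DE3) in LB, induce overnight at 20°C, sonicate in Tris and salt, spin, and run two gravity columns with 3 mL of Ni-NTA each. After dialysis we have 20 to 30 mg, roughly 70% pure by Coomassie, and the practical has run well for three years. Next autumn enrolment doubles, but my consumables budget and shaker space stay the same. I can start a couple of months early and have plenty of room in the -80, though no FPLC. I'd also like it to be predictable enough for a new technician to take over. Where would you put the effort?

I'd put it into getting more cells from the same flasks, checking capture and banking the protein early. Your purity already works.

Trial one litre of homemade autoinduction medium, growing for about four hours at 37°C, then 24 hours at 20°C. It often gives several times the LB yield and removes induction timing for your technician. Scale lysis buffer to pellet weight. Regenerating the resin keeps costs flat.

Silica-binding peptides are usually cationic, and such fusions can bind nickel poorly, possibly through tag masking. If green flow-through won't bind on reloading, try mixing half your next lysate with 0.2% sarkosyl for 15 to 18 hours at room temperature before spinning. Elute with 0.2% too, dialyse thoroughly, and compare yield and bead coating with the untreated half.

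If the trials disappoint, just run your existing prep twice. Either way, aim for 70 mg, pool it, and freeze single-session aliquots at -80°C, testing a thawed one on beads before committing the lot.

Have the technician run one batch while writing the protocol, recording pellet weight, yield and a gel photo as benchmarks.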